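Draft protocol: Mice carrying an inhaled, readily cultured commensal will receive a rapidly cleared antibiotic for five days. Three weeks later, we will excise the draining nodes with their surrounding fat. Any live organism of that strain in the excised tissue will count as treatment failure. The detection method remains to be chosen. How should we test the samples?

Comments: Drug carried into the assay would be the usual concern, but three weeks allows it to clear.

These samples combine a structure with its surroundings, which matters when being near is mistaken for belonging. Depth profiles in membrane simulations similarly lump bound calcium with unbound ions alongside it. In nodes, bacteria outside the lymphoid tissue can supply hundreds of colonies, so entry claims require counts by compartment.

Your colonies may well come from the capsule or fat. However, a survivor there is equally a failure, so ordinary culture answers the question.

1. Homogenise each excised sample whole.
2. Plate all the homogenate and confirm the colonies' identity.
3. Score any confirmed growth as failure, wherever it originated.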